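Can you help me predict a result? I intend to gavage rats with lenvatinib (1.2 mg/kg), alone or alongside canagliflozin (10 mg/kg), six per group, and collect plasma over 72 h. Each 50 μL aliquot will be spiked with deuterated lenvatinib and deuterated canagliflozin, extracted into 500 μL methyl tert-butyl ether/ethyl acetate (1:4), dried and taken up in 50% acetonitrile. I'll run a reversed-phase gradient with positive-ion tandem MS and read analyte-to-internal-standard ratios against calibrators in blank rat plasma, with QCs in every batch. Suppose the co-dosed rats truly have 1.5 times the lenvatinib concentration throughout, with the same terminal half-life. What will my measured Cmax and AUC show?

For the measured ratio to differ from the true one, something would have to affect the co-dosed samples selectively. Canagliflozin or its metabolites could suppress ionisation or alter recovery, but deuterated lenvatinib goes through the same extraction and elutes almost with the analyte, so those effects should largely cancel.

Direct interference is also worth considering, because protonated canagliflozin can lose water to give an ion near m/z 427, the same nominal mass as protonated lenvatinib. To inflate your result, it would also have to co-elute and produce your chosen fragment. These structurally different compounds should separate readily on a reversed-phase gradient, making that unlikely.

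You should measure a Cmax and an AUC about 1.5 times those with lenvatinib alone, with essentially unchanged Tmax and terminal half-life. The curves will be parallel on a semilog plot, and apparent oral clearance will fall to about two-thirds. Late samples may drop below the quantification limit slightly sooner in the lenvatinib-only group, but that tail should contribute too little area to change the comparison. With six rats per group, your observed ratios will scatter around 1.5.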